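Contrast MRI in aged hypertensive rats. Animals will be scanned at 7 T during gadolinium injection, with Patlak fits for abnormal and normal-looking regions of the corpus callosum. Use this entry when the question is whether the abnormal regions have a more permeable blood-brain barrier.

Report plasma volume (vp) beside adjusted and unadjusted slope differences, because slope alone mixes permeability with vessel surface.

1. Sample at comparable depths, to limit differences due to position.
2. Inspect both measures' directions in your rats. Their frequent joint rise comes from elderly humans, and differs between laboratories.
3. Model slope by region, paired within rat, then add vp to see whether the difference shifts.
4. Treat neither difference as permeability, since plasma volume isn't wall area. Record steeper slopes as greater leakage per unit of tissue.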